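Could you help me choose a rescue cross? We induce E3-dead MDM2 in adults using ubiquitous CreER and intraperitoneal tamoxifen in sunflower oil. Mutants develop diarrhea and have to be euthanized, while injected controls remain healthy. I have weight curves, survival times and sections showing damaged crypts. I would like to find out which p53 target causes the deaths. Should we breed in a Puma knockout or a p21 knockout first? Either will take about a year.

First establish that there is a lethal genotype to rescue. With p53 primed, tamoxifen in oil delivered into the abdomen can severely damage the gut, whereas the same amount under the skin can be tolerated. Your controls lack that sensitivity, so their health cannot clear the procedure. You could spend a year rescuing an injection injury.

1. Obtain approval for a small comparison of intraperitoneal and subcutaneous dosing, with mutants and Cre-positive wild-type littermates in each arm. Support for the route effect is limited, so check it in your colony.
2. Using mice above 20 g, give both arms 3, 2, 2 and 2 mg on consecutive days. Weigh daily and retain your humane endpoints.
3. Collect gut on days 5 and 10, or earlier if welfare requires. Compare histology, p53 accumulation and switching by allele-specific PCR.
4. Follow some subcutaneously dosed mutants onward, confirming at the end that switched cells persist.

If those mice survive with equivalent recombination, shelve both crosses unless you want to study sensitivity to gut stress. If both arms sicken, a rescue cross is better justified.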